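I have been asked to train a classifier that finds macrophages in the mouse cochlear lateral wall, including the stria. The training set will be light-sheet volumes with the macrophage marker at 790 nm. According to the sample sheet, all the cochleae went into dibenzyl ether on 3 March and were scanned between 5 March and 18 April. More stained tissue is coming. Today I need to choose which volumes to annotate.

Those dates decide my choice. Beyond a week or two in dibenzyl ether, the stria can glow nonspecifically at 647 nm and particularly 790 nm, outshining real label even while the dye survives. My classifier could learn that glow as macrophages. I will annotate only volumes from the first week. For the new tissue, I will request small batches, each imaged within seven days, or ethyl cinnamate clearing, with no rocking to tear the organ of Corti. The cutoff is approximate, so I also want equally aged controls lacking primary antibody.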